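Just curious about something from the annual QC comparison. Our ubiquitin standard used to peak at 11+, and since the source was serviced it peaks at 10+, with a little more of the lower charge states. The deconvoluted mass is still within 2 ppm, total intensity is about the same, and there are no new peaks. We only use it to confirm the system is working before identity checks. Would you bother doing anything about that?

No, I wouldn't change anything. The mass is right, the signal is unchanged and there are no new peaks, so the standard is telling you that the system is fit for identity checks.

A shift of one charge state is ordinary after a source service. The envelope depends on sprayer position, gas flow, temperature and voltages, and any of those can end up slightly different after cleaning and reassembly. If 10+ and 11+ were already similar in height, it takes very little to swap their order. Deconvolution gives the same mass either way.

I'd just do a little housekeeping:

- Note the shift and the service date in the QC log, so nobody has to puzzle over it at next year's comparison.
- Save a current spectrum and its source settings as the new reference, keeping the old one alongside it.
- If your procedure specifies 11+ as the base peak or tracks that ion alone, change it to use the deconvoluted or summed intensity. Otherwise a harmless redistribution could look like lost sensitivity.

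It would be worth another look if the envelope kept drifting from run to run, the mass error exceeded your usual limit, the total signal fell substantially, or adducts appeared. In that case, start with fresh standard and mobile phase, then compare the source settings with those from before the service. As it stands, carry on with your samples.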